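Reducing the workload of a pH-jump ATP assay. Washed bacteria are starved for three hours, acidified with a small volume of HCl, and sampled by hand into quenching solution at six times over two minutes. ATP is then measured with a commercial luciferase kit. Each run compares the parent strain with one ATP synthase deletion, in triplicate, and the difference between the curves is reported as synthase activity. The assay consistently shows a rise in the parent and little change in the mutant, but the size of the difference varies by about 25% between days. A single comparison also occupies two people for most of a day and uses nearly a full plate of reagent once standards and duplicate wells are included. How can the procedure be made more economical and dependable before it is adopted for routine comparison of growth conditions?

I would replace the six-point curve with a baseline and one timed sample, and put some of the saved effort into controls. Use your existing curves to choose the earliest time that gives a clear rise and can be sampled reproducibly, probably 15 to 30 seconds. Recalculate the old runs from those two points to check that they give the same conclusions. Report the result as ATP gained per mg protein in that interval, since it is only a rate if the rise is still linear.

One person can then pulse and quench tubes at staggered one-minute intervals. Keep three independent cultures, but drop duplicate wells if they usually agree within 5 to 10%. That takes a comparison from 72 sample wells to 12. White half-area plates should halve reagent use again at the same sample-to-reagent ratio. Freeze extracts at −80 °C and read several runs together against five standards and a blank in matching quench solution, after checking recovery through one thaw.

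Spend another 12 wells giving each starved batch a 5 mM glucose pulse and a mock pulse, subtracting the mock from each response. Glucose yields ATP without the synthase, so a mutant responding far below the parent may be flat after acid because its metabolism is impaired, and subtracting it could overstate synthase activity. If possible, try both F1 and FO deletions initially, since they can differ, and use one that responds normally to glucose. Failing that, report the parent's rise only as consistent with synthase activity. Run the mutant in triplicate for each new growth condition, then reduce it to a single control once it is reproducible and passes this check.

The likeliest source of daily variation is the jump itself, because small errors in acid volume or buffer carryover shift the final pH. Use a larger volume of more dilute HCl from one batch, mix identically, and measure the final pH in a spare aliquot. Next, standardize harvest density, cell concentration, temperature and starvation time, staggering the washes if necessary. A frozen pooled extract on every plate will show whether any remaining variation comes from the ATP measurement.

Include the parent grown under a reference condition each day, express results relative to it, and spread biological replicates across days. Before adopting the short method, run it alongside the full curve on three days, including your most different growth conditions. If those conditions shift the timing of the rise, keep two samples after the pulse.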